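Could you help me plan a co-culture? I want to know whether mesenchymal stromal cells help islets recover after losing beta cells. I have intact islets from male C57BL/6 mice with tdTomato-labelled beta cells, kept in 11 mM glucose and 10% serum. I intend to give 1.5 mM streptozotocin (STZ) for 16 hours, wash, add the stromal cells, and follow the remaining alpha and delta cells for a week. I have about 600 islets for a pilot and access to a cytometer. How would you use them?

Spend them on finding a dose that leaves you alpha and delta cells to follow. At 1.5 mM for 16 hours, expect nearly the whole islet to die. It is natural to assume that non-beta cells are safe because STZ enters beta cells through GLUT2, but the selective range is narrow and probably lies near 1 mM. Whether the others die directly or because the islet collapses around them is unknown. The evidence comes from a single laboratory, so confirm the range yourself.

After a 24–48 hour rest, make five groups of 70–100 islets. Four receive vehicle or 0.5, 1.0 or 1.5 mM STZ, dissolved immediately before use. The fifth receives 1.5 mM plus 10 micromolar olaparib, started three hours earlier and maintained throughout. That group should survive, showing that your assay can register protection and that heavy killing is not just rough handling.

At 16 hours, image each well for crumbling islets. Save the medium, trypsinise the islets and recombine the two, or you will discard many of the dead cells. Add counting beads and a viability dye bright enough to stand clear of beta-cell autofluorescence.

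On the cytometer, gate out debris and record three groups: live tdTomato-positive, live tdTomato-negative and dead. Do not read dead, unlabelled cells as non-beta, because dying beta cells lose the reporter.

Use all three groups together as the denominator. Then calculate, separately for beta and non-beta cells:

Relative survival = live percentage with STZ ÷ live percentage with vehicle.

This assumes similar recovery between tubes, which the beads will check. Take forward a dose at which the beta value falls and the non-beta value holds close to one. If they fall together, step down. Should you try inflammatory cytokines instead, run the same count, because the standard mixture kills non-beta cells too.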